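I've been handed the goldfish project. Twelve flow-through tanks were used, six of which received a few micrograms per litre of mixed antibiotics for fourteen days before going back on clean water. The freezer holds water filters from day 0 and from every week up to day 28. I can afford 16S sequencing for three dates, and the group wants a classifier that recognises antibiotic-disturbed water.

My first thought was to call days 14 and 28 positive, since antibiotic effects linger in fish. But water gets replaced, and its shift can fade within a week while skin stays altered. Half my positives might resemble controls, inviting false alarms and a model that memorises tanks. Day 7 is no safer, because low doses can take two weeks to show.

I'll sequence day 14 first, then day 0, then day 28. Baselines and controls are undisturbed. Treated samples must earn a positive label on each date.

Using training tanks at equal read depth, I'll calculate Bray–Curtis distances and run PERMANOVA against same-day controls, permuting whole tanks. I want treated-to-control distances to exceed both control-to-control and baseline distances. Day 28 stays "no detectable disturbance" unless that excess remains, and ambiguous sets stay out of training. Dosing history gets its own column.

The evidence for these timings is thin, so I'll also check whether scores in my held-out tanks rise during dosing and fall afterwards.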